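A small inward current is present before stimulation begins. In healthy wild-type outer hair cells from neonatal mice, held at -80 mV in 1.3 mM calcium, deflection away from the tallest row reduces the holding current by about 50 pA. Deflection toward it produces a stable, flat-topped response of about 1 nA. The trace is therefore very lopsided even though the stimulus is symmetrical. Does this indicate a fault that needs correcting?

No, that is how a healthy outer hair cell should look under these conditions. Only a small fraction of its transduction channels are open at rest, producing the standing inward current. Deflection away from the tallest row can close only those few, whereas deflection toward it opens all the rest.

Your resting open probability is about 50 pA divided by 1,050 pA, or 5%, which is reasonable for neonatal cells in 1.3 mM calcium. The stable, flat top indicates that you are reaching saturation.

When you analyse the traces:

1. Take the current during saturating negative deflection as zero transduction, since the remaining holding current comes from leak and other conductances.
2. Measure maximal current from that level to the excitatory plateau.
3. Divide the resting current that shuts off by this maximum to get resting open probability. Use the prestimulus baseline, because adaptation shifts it afterwards, and average a few sweeps.

More symmetrical published traces often come from recordings in low, endolymph-like calcium or with high intracellular BAPTA, where resting open probability can approach 40 to 50%. Keep your stimulus as it is and carry on recording.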